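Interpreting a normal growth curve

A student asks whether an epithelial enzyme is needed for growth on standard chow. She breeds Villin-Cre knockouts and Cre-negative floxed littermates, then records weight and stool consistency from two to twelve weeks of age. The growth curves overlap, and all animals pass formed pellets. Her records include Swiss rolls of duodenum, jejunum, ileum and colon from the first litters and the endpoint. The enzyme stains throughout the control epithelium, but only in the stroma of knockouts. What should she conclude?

She can take the result at face value and report no detectable effect on growth or stool under these conditions.

A healthy knockout can mislead when its Cre driver misses some crypts. Those crypts keep supplying normal epithelium, which probably absorbs and secretes enough to support the animal. Here, however, the enzyme is missing from the epithelium of all four segments, both early and late, and the stromal signal shows that the stain worked. There are no normal patches to compensate, so she has no reason to change drivers.

The ordinary analysis therefore applies. She should model weight against age, genotype and their interaction, allowing for sex, litter and repeated measurements of each mouse. She should then report the genotype difference with its confidence interval, which shows how large a deficit remains plausible, alongside the stool scores.

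Experience with these drivers differs among laboratories and floxed alleles. Anyone repeating the work with another cross should check for protein-positive crypts, as her sections already allow her to do.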